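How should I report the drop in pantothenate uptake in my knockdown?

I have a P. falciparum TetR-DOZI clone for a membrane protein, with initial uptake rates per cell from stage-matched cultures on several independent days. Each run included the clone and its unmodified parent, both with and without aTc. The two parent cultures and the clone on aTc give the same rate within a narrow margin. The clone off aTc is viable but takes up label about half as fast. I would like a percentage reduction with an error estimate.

Data like these arise because aTc releases the engineered transcript from repression by TetR-DOZI. When you wash it out, translation falls, existing protein is diluted or degraded, and transport that depends on that protein can slow. The culture kept on aTc serves as the reference.

That reference misleads when tagging, selection or incomplete restoration of translation has already reduced transport. Both arms then carry a defect that their ratio cannot reveal. Your clone on aTc, however, matches the parent in absolute uptake, and aTc leaves the parent unchanged. Your reference is sound, so use the ordinary two-arm comparison.

1. Average the technical replicates within each condition on each day. The independent experiments are your sample size, n.
2. For each day, divide the clone's rate without aTc by its rate with aTc. Call this W. Pairing by day removes variation shared within a run.
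3. Take the natural logarithm of each W, then find the mean, m, and standard deviation, s, of those logarithms.
4. Calculate the limits m ± t × s/√n, where t is the two-sided 95% critical value for n − 1 degrees of freedom.
5. Exponentiate m and both limits. This gives the fraction of uptake remaining and its confidence interval.
6. Convert each value to a percentage reduction with 100 × (1 − fraction). The upper limit for the fraction becomes the lower limit for the reduction.
7. Plot the absolute rates for all four conditions, and state how long aTc had been withdrawn.

You can then report that knockdown reduced pantothenate uptake by about half, giving your calculated estimate and interval. No baseline correction or additional line is needed. The figure describes the depletion you achieved, so complete loss of the protein could have a larger effect.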